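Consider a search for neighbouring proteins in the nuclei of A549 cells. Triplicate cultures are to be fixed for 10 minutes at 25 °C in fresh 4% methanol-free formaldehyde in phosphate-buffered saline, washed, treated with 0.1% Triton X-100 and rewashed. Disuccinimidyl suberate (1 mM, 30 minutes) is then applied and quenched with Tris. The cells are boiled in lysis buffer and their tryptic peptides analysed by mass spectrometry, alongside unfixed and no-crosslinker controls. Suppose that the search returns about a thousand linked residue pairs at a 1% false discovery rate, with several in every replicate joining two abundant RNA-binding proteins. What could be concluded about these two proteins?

I picture myself as one of these proteins, sitting on a transcript in the nucleus. Formaldehyde arrives within seconds, and over the next few minutes I am tethered to my neighbours. The cell has little time to mount a stress response that would relocate me. When Triton opens the membranes, some loose molecules leave, but I am mostly held in place through the washes and the half hour in suberate. Could I drift into a false partnership? That would require extensive rearrangement that recreated the same contacts in every culture, which is just what prior fixation limits. By the time I am boiled, the crosslinker has been quenched, so it cannot join me to strangers in the lysate.

I wonder next whether formaldehyde has used up my lysines, since both reagents attack amines. Ten minutes of fixation leaves many untouched, and many of the initial hydroxymethyl adducts reverse during washing. Blocking would have to be extensive to defeat the experiment, and a thousand linked pairs show that plenty of sites remained. It would also mainly remove links, rather than invent ones carrying the suberate mass.

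Finally, I consider whether my abundance could produce a chance match. A 1% false discovery rate implies roughly ten wrong pairs, probably concentrated among links between proteins. Still, several distinct pairs recurring between the same two proteins are very unlikely all to be wrong, provided that the peptides are unique to each protein and the links are absent without crosslinker.

I would conclude that some fraction of these two proteins are close neighbours in the fixed cells, with the linked residues' alpha carbons within roughly 30 Å, and very probably were so in life. They may bind directly or sit side by side on RNA or in a larger complex. The links do not establish affinity or stoichiometry, and because whole cells were lysed, placing the contact in the nucleus relies on their known localisation or on imaging.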